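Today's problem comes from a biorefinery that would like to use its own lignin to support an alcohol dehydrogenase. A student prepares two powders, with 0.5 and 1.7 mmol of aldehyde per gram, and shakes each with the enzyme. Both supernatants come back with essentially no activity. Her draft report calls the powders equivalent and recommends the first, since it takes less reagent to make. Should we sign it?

That report mistakes equal binding for equal performance, and it may well recommend the worse catalyst by a wide margin. Lignin will clear protein from solution whether the protein survives or not. You might defend her choice by saying that fewer bonds mean less distortion, but you would be assuming an inert surface between the bonds. Here that surface is hydrophobic, and touching it is probably the greater danger.

So what do we ask of her? She should treat the 1.7 powder as the leading candidate, load both equally for the same time, wash them, and measure activity per gram of solid. The gap could be tenfold or more, although there is too little evidence to promise its size.

She should also destroy the aldehydes on a spare portion with sodium borohydride and then add enzyme. If the protein still vanishes from solution, the lignin is adsorbing it. Finally, she should divide bound specific activity by free specific activity. If that ratio is poor and the control binds strongly, her next move is a hydrophilic layer of polyethyleneimine.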